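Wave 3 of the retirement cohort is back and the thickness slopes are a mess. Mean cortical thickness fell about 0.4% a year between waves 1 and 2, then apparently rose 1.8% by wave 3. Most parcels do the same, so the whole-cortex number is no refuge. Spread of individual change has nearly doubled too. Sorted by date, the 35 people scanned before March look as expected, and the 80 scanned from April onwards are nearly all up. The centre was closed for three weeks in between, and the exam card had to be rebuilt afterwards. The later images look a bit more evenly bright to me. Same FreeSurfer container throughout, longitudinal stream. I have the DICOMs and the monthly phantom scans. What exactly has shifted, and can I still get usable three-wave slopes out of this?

My best bet is that the rebuilt exam card switched on or changed receive-field intensity correction (Prescan Normalize, CLEAR or PURE, depending on vendor). That would explain the more even brightness and can move FreeSurfer's surfaces. Usable group slopes are probably recoverable, though individual slopes will be less certain.

1. Compare full DICOM headers across the closure, including private fields. On Siemens, look for NORM in ImageType. Also check distortion correction, TI, TR, flip angle, acceleration, coil and software version, and ask what was serviced.
2. Plot phantom uniformity and dimensions by date. A uniformity step suggests intensity correction or a coil change, while a size step suggests gradient calibration or distortion correction. A flat record won't clear your protocol if the phantom uses its own card.
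3. Ask now whether unfiltered images or raw data survive, since scanners purge them. Reconstructing with the old settings is the cleanest fix. Otherwise, try identical N4 correction on all waves in a subset, though it may not remove the step. Either way, rebuild the longitudinal templates, because wave 3 feeds into the earlier estimates too.
4. Model any remaining step with a post-closure indicator alongside time, allowing those scans their own residual variance. Your 35 unaffected people help separate the offset from ageing, provided they resemble the other 80. Fit each parcel separately, as the bias will vary across the head.
5. If the old settings can be restored, scan 10 to 15 people with both versions in one session. This measures the offset directly and shows how much it varies between people.

That variation matters because the doubled spread may simply come from pooling two offset groups. Check the SD of change within each group today. If they are similar, an offset correction may be enough. If the later group is much wider, subtracting a constant won't repair individual slopes, so downweight those scans and report a sensitivity analysis without them.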